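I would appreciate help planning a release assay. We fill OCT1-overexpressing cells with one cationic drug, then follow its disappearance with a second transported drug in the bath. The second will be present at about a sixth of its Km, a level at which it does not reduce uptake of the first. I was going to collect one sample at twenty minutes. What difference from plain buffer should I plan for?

Plan for the possibility of markedly slower release, with about twice the retention by two minutes. Your external occupancy is only about 14%, but neither that nor the lack of uptake inhibition limits the efflux effect. The second drug may concentrate inside and obstruct export, although the site of action is unsettled.

1. Revisit your uptake data using percent inhibition = 100 × [1 − (treated − empty vector)/(untreated − empty vector)]. Preserve negative values. If they reproduce, provisionally predict greater retention.

2. Give priority to measuring early release. Load for 60 minutes, wash twice, and add buffer with or without the second drug. Harvest at zero, 30 seconds, and 2, 5 and 10 minutes. A lone late sample would hide when the gap opened.

3. Express retention as treated divided by buffer, run empty-vector cells in parallel, and assay the second drug in the lysates.

Support for the doubling is thin across drug pairs. Yours could accelerate release or leave it unchanged, and this time course will tell you which.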